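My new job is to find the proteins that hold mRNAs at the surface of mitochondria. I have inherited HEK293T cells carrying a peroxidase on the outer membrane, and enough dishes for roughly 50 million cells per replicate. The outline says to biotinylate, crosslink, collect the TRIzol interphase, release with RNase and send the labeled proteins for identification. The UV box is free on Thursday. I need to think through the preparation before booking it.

I am after a small part of the cell's protein, so recovery deserves most of my attention. That argues against the box. HEK293T cells given 400 mJ/cm² at 254 nm yield considerably less in this capture than lightly formaldehyde-fixed cells. My instinct says fixation must be dirtier, yet H3 and actin are not enriched, and binders still depend on RNase to leave the interphase. It also works at the outer mitochondrial membrane.

The order will be one minute of labeling, ten minutes in 0.1% formaldehyde at room temperature, five minutes in 125 mM glycine, and then TRIzol. I will include a tube with no RNase.

The word "hold" needs care. A membrane protein might be caught through a link to the real binder, so this list cannot establish who contacts the mRNA. For that I can irradiate fresh cells and compare them with uncrosslinked ones, keeping any UV-negative candidates as unresolved. Thursday will be a formaldehyde day, and I will book the box once I have favorites.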